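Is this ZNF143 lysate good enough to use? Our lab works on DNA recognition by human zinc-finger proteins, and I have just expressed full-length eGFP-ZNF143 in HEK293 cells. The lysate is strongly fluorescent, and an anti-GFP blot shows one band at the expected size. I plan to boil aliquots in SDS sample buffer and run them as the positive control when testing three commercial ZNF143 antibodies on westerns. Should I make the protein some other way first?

Your aliquots will be boiled in SDS, so the protein only has to carry the antibodies' epitopes and run at a recognizable size. Your existing lysate is suitable.

The expression system becomes a serious concern when you want a DNA motif from a human zinc-finger array by SELEX. There, a glowing lysate with a perfect band frequently enriches nothing, and wheat germ extract is the better first choice. That problem concerns the ability to select DNA, which plays no part in a denaturing blot. Your anti-GFP result already demonstrates the property you need, namely that the full-length fusion is present.

Go ahead and freeze single-use aliquots. Run a short dilution series beside untransfected lysate, and probe a separate strip with each antibody. Look for a band at the same position as the anti-GFP signal, about 27 kDa above the untagged protein. Endogenous ZNF143 may appear in both samples, but the fusion band should appear only in the transfected one. Also check that each antibody's immunogen is contained in the isoform you cloned.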